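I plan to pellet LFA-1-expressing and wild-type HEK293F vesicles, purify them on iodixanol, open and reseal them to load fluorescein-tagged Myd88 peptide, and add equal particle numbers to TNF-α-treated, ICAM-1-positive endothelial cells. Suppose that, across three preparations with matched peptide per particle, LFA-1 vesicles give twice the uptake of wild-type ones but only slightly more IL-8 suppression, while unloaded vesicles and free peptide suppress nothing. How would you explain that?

My first thought is whether opening and resealing damaged the LFA-1. But losing the integrin would make these vesicles behave like wild type, and yours enter twice as well after loading, so enough targeting evidently survives. The gap lies after uptake.

Peptide per particle is matched, so the cells take in roughly twice as much peptide. Empty vesicles and free peptide do nothing, so suppression needs vesicle-delivered cargo. However, uptake includes material held in endosomes, whereas only peptide reaching the cytosol can act on MyD88. There is also likely to be a ceiling, because TNF-α drives IL-8 largely without MyD88. If wild-type vesicles already block most of the MyD88-dependent share, doubling delivery adds little.

A particle titration would separate these possibilities. Near a ceiling, LFA-1 should pull ahead at lower doses, reaching the same suppression with roughly half the particles. If its extra uptake stays trapped, the curves should remain close throughout.

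So LFA-1 targeting works, and the likeliest explanation is that IL-8 suppression is near its plateau at this dose, with limited endosomal escape the alternative.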